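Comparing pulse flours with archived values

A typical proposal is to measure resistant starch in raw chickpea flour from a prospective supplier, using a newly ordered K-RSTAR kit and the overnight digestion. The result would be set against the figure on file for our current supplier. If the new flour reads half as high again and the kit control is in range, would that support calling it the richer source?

That plan is not sufficient. In uncooked wheat wholemeal, a different pancreatic α-amylase lot can double the reading while leaving kit controls essentially unchanged. Chickpea may or may not behave likewise, so check before relying on an archived figure.

1. Look up the amylase lot behind each value, because matching activity labels do not establish equivalence.
2. Obtain both suppliers' flours and assay them together with one recorded lot. This prevents a lot difference from passing as a supplier difference.
3. Add a reference chickpea flour to every run, since the kit control may miss a change that affects flour.
4. Before using results across lots, run both well-mixed flours and one kit control in triplicate with each lot. Keep everything else identical so that any shift can be traced to the enzyme.
5. Pool only if neither flours nor control shift, because agreement on the control alone does not vouch for flour.

If the lots disagree or the old one is gone, set the archived figure aside and choose the supplier from step 2.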